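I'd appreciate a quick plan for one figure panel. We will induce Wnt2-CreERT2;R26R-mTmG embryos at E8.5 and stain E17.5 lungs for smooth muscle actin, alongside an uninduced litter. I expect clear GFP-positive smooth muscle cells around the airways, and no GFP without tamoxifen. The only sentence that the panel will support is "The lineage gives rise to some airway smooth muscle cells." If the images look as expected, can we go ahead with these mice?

Confirm that the GFP and the smooth muscle stain belong to the same cells, and go ahead with your mTmG mice.

Reporter choice becomes a problem when someone rules out a fate from missing label, or takes the labeled cells for the whole lineage. With your driver and timing, mTmG typically marks under a tenth as many lung cells as R26R-EYFP, so a real contribution can escape notice. Your sentence, however, says only that some smooth muscle comes from the lineage. It rests on cells that you can see, and positive mTmG findings in this lineage hold up with EYFP. Whether the gap comes from recombination, expression or detection, additional unlabeled descendants would take nothing away from it.

Here is how I would make the panel.

1. Genotype the embryos, and make sure that the uninduced controls also carry both the driver and the reporter.
2. Fix, section and stain the induced and uninduced lungs together. Put smooth muscle actin in a far-red channel, since unrecombined cells already carry membrane Tomato.
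3. Collect confocal stacks and inspect individual planes. Look for a green membrane enclosing actin-positive cytoplasm, because a projection can make two neighboring cells look like one.
4. Check that those cells wrap an epithelium-lined airway, as vessel walls also stain for smooth muscle actin.
5. Image the controls at identical settings to confirm that the label depends on tamoxifen.
6. Confirm the finding in several embryos from more than one litter, then show a representative airway with separate channels and a merged view.

State the driver, reporter, dose and induction day in the legend. Breeding in a second reporter would cost months and animals without changing this conclusion. If the double-positive cells are clear and the controls are blank, submit the sentence as written.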